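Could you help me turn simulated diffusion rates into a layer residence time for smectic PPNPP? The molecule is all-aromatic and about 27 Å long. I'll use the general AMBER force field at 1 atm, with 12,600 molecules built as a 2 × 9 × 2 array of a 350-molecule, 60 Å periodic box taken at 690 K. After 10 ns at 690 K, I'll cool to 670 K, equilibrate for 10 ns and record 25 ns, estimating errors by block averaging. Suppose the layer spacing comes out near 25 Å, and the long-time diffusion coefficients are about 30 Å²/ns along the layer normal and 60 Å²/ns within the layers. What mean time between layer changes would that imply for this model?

Let's draw the layers as wells a distance d apart, with molecules hopping either way at a mean interval τ. Independent hops give a mean square displacement along the normal of d²t/τ. We equate that to 2Dt and get τ = d²/(2D). Only the coefficient along the normal enters.

Now suppose our answer proved wrong despite tidy block averages. What could they have missed? A pattern inherited from the 36 identical copies could persist through every block and bias diffusion. To do that, it would have to survive 20 ns of preparation, half of it at the higher temperature. With our coefficients, just 10 ns gives root mean square displacements of about 24 Å along the normal and 49 Å within the plane, so molecules change neighbours many times over. The copies also diverge quickly once their velocities differ, and a 25 Å spacing is no obvious echo of a 60 Å repeat. A substantial imprint is therefore unlikely.

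We might also worry that molecules cross a boundary and immediately return. Counting every such crossing would give a shorter time, but those excursions add nothing to long-time diffusion. Our formula describes completed moves from one layer centre to the next, which is the useful meaning of a layer change.

So we write τ = 625 Å² / (2 × 30 Å²/ns) = 10.4 ns. This model implies roughly 10 ns between layer changes at 670 K, or two to three changes per molecule during the 25 ns recording.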